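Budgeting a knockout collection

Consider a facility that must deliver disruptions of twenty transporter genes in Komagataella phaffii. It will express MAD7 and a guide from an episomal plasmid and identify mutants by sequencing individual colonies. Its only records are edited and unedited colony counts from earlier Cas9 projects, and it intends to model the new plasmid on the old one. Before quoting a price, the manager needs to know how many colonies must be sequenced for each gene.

The budget depends on the edited fraction, p, which cannot be borrowed from Cas9. The SV40 nuclear localization signal that suits Cas9 usually gives very few mutants with human-codon MAD7 in this host. Settle the construct before the price.

Replace SV40 with the K. phaffii Set7 signal, fused in frame to the end of full-length MAD7. Choose the coding sequence together with it, since different human optimizations can differ severalfold in editing. Reproduce a version validated with Set7 base for base, or compare several. Estimate p by targeting GUT1, scoring 40–70 random colonies for poor glycerol growth, and confirming several by sequencing.

The chance of at least one mutant among n colonies is 1 − (1 − p)^n. For a 95% chance, round up n = ln(0.05)/ln(1 − p). If p is 0.05, each gene needs 59 colonies, whereas a p of 0.5 requires five.

Treat the pilot as optimistic, because the design's support comes mainly from that one locus. Many MAD7 guides fail, so budget for several per transporter and revise p as results arrive.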